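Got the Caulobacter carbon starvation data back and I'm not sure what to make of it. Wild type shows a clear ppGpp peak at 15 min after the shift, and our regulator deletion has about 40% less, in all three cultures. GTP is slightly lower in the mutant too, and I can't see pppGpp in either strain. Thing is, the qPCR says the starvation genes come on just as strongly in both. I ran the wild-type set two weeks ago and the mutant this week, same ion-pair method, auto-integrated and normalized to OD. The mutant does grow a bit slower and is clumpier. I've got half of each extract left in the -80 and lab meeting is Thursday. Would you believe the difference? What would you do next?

I wouldn't believe it yet. Strain is completely confounded with run date, and I'd suspect the column first. On ion-pair C18, ppGpp can split into a sharp peak and a flat hump within a few dozen injections, probably because accumulated metals bind its phosphates. Auto-integration can miss the hump, even while GTP looks acceptable. Clumping also makes OD unreliable, so the lower GTP could mean less material extracted.

Before Thursday, I'd do the following:

1. Overlay all six traces today, looking for that hump and applying the same baseline rules. Compare a ppGpp standard's area and shape with earlier runs.
2. If it has deteriorated and the column tolerates pH 8, flush with 50 mM EDTA, pH 8.0 (about 25 mL for 150 × 4.6 mm). Rinse with 5% acetonitrile before and after, since EDTA precipitates in strong organic. Reload the ion-pair reagent and recheck the standard before using your extracts. If this helps, repeat every 20 to 25 injections.
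3. Calculate ppGpp/(ppGpp + GTP), which cancels biomass errors but not selective ppGpp loss, and compare ATP. If everything falls together, suspect normalization or recovery.
4. Rerun all six extracts in one sequence, alternating strains, with fresh ppGpp standards at both ends. Thaw them on ice and spike a small portion from each strain to check identity and matrix effects. If the gap disappears, it was probably analytical, though the older wild-type extracts may have lost some ppGpp. If it persists, it could still come from the separate growth and extraction days.

The deciding experiment is to grow, starve and extract both strains side by side, sampling at about 0, 5, 15, 30 and 60 minutes, because a slower mutant may just peak later. Filter and quench quickly, normalize to protein from a parallel sample, and include a complemented strain if you have one.

The qPCR doesn't contradict a real difference, since 60% of the wild-type level may be enough for full induction, and some carbon starvation genes don't depend on ppGpp. Nor would I worry about pppGpp, which can be undetectable even on a clean C18 column. If you need it, or spiked ppGpp still integrates poorly, use strong anion exchange.

At lab meeting, show the individual cultures, the ratios and the rerun, and describe any remaining gap as preliminary, awaiting a same-day comparison.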